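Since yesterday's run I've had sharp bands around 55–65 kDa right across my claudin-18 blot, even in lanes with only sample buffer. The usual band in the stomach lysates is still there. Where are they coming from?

They're most likely skin keratins contaminating your sample buffer or reducing agent. Keratins run at about 55 to 65 kDa, and many antibodies, particularly rabbit polyclonals, pick them up. Bands in buffer-only lanes point to a shared reagent, and the sudden onset suggests something was newly made or contaminated yesterday. Your claudin-18 band, at roughly 22 to 28 kDa, is well clear of them and should still be usable.

Make fresh sample buffer with new DTT or mercaptoethanol, clean water and unopened tubes and tips, wearing gloves, then freeze it in small aliquots. Lysates already mixed with the old buffer will keep the bands, so go back to unmixed stock if you can.

The next possibility is keratin in the running buffer, gel solutions or equipment. That tends to give a continuous line across the gel, including between lanes, whereas contaminated sample buffer gives bands the width of the wells. For a continuous line, replace the running buffer, wash the tank, plates and combs, and rinse the wells before loading. A precast gel is a quick way to bypass your casting reagents.

To settle it in one run, load old sample buffer, fresh sample buffer and a stomach lysate prepared in fresh buffer, with completely empty wells between them. Bands only with the old buffer identify the source, while signal in the empty lanes points to the gel or running buffer. If you changed an antibody lot yesterday, it may simply be revealing keratin that was always there. Probe a duplicate strip with secondary alone to see which antibody is responsible, and try the previous lot if you have it.

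If faint bands persist, lower the reducing agent to about 10 to 20 mM DTT or switch to a monoclonal against claudin-18. In the meantime, cutting the membrane at about 40 kDa keeps them from dominating your exposure. Just keep one full-length blot, with its buffer-only lane, to document the artefact.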